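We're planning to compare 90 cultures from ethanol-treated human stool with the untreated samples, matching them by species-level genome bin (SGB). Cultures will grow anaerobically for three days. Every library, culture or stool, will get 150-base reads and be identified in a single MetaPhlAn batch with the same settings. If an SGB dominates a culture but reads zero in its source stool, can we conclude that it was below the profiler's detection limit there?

Best answer: With any match between tables, an apparent absence might be one organism going by two names. That requires the tables to have been labelled by different methods. It arises when isolates are named by whole-genome similarity, because MetaPhlAn's markers can send an entire bin to another SGB. People in that position need to profile simulated isolate reads before joining.

Your cultures and stools, however, are named by the same profiler in the same batch. There is no second naming method, and the culture itself shows that MetaPhlAn recognises the organism under that identifier.

So yes, given the ordinary clean culture blanks, you can report it as recovered by culture but below detection in the stool profile. Match the identifiers directly, as planned.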